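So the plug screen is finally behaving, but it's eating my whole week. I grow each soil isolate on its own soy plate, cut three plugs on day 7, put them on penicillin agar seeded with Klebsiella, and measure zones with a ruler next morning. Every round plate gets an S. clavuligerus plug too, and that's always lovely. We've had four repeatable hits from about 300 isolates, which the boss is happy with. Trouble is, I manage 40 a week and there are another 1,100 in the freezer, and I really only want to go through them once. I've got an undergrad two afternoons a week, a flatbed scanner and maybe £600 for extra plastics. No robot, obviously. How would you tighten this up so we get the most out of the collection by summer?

First check your penicillin dose. The usual 6 µg/mL penicillin G can miss weak producers, probably because partly inhibited enzyme still protects the lawn, while S. clavuligerus looks lovely regardless. Spend a week testing clavulanate dilutions, your four hits and some earlier negatives at 0, 6 and 60 µg/mL. Treat 60 as a starting point, and if the lawn thins, take the highest concentration that leaves it even. Keep a barely positive disc as a control.

Then grow isolates on soy and a second medium in 24-well agar plates (about 100 plates altogether), since a second medium finds more than replicate plugs do. Trial a few for cross-contamination first. Assay one plug per medium on large square dishes, scan them and score zones as present or absent. Retest only positives in triplicate, with and without penicillin.

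With the undergrad pouring and scanning, aim for 120 isolates weekly, or about ten weeks. If sensitivity improved, rerun the first 300 too.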